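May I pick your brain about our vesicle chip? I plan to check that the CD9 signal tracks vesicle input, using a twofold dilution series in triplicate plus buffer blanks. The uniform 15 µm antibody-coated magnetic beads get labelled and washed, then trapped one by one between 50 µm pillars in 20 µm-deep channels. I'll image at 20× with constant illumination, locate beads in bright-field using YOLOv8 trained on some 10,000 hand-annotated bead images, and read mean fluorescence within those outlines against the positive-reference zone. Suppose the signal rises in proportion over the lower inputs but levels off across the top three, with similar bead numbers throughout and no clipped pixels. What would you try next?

Picture a vesicle arriving at a bead. At low input it finds free capture antibody, binds and stays through labelling and washing. At high input it increasingly meets an occupied surface and is washed away uncounted. That gives just your curve, although a shortage of fluorescent antibody could also cap the signal.

Could the detector be responsible? It sees uniform beads in bright-field, and they look the same whatever their vesicle load. To flatten a fourfold input range, it would have to discard bright beads or add false ones increasingly with dose. With steady bead counts, that is very unlikely.

Once trapped, the dye waits and bleaches under the lamp, but similar exposure removes a similar fraction at every input, lowering the slope without creating a plateau. With no clipped pixels, the camera isn't the limit either.

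I'd treat this as ordinary binding saturation, most likely of the beads. Rerun the top three inputs with two to four times the detection antibody, alongside matching blanks. If the proportional range extends, label was limiting. If the plateau stays at the same input, capture capacity is the likely limit. Either way, add points around the bend and dilute samples into the proportional range, checking that two dilutions agree. The detector needs no retraining.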